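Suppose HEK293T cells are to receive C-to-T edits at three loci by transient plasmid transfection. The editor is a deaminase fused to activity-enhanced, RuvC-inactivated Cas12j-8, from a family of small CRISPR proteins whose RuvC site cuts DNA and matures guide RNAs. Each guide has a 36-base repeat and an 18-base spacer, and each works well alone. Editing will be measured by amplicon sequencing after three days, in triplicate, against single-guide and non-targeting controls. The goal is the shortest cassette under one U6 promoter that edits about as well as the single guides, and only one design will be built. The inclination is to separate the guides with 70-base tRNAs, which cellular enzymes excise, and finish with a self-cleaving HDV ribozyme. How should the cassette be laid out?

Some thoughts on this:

Inactivating RuvC should also remove the editor's ability to cut an array into separate guides, which makes tRNAs look necessary. But that follows only if guides must be separated to work. The single guides carry the full 36-base repeat and already edit well with this inactive protein, so maturation by RuvC is evidently dispensable for them.

Would neighbouring guides get in the way? A protein that normally processes arrays has to recognise a repeat within a longer RNA before cutting it, and a catalytic mutation should preserve that binding. The adjacent 18 bases would then be positioned to pair with DNA, with the remaining RNA trailing outside. Deamination needs only that pairing and the displaced DNA strand. Interference from the extensions is possible, especially for the middle guide, although cellular nucleases may trim exposed RNA while the protein protects its bound guide.

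Linking the guides could also make editors compete for space on one transcript. Yet no transcript has to reach all three loci. U6 on transfected plasmids supplies many copies, different copies can serve different targets, and edits accumulate over three days. Sharing the editor among three guides would happen with any layout.

The tRNAs have costs of their own. They carry internal polymerase III promoter elements, must fold correctly beside structured repeats, and can release guides unevenly. They would probably work, but three repeat-spacer units total only 162 bases, and two tRNAs raise that to 302. HDV adds roughly 70 more, mainly to remove a short uridine tail lying beyond the pairing region. That more than doubles the length to provide precise ends that this editor may well not need.

I would build the plain array, with U6 followed by three consecutive repeat-spacer units and a terminator, omitting the tRNAs and ribozyme. I am moderately confident it will edit about as well as the single guides, and the planned comparisons will reveal any penalty at the middle position.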